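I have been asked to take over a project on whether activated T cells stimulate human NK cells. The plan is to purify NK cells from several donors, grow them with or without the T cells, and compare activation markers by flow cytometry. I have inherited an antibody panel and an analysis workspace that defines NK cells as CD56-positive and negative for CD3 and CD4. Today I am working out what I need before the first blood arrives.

A quick run through that workspace would probably make the response look too small. Activated T cells can pass CD3 to NK cells, sometimes to over a third of them, and the NK cells can also become weakly CD4-positive. I would be dropping the likeliest responders, and only from the co-cultures. I cannot rely on CD56 alone, because some T cells carry it.

What I need most is an identity mark applied before the cells meet. I will check NK purity, since stray T cells would be marked too, then label with CFSE, quench, wash and divide one batch between conditions. Unlabelled NK cells will control for dye effects, and T cells alone will help me place the boundary.

After harvesting with EDTA and pipetting, I will take live CFSE-positive singlets as my denominator, including those with CD3 or faint CD4. Wide pulses with full T cell brightness would suggest conjugates.

The activation bias is inferred, so I will measure it per donor. If the old gate excludes a fraction f of labelled cells, its error is f × (percent positive among retained cells − percent positive among excluded cells).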